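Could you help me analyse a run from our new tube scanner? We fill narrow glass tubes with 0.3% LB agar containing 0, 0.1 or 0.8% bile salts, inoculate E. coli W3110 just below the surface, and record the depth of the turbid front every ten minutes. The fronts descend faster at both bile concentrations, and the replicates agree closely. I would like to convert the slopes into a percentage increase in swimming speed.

Hold off on that conversion. Your fronts move through a gel, just as plate halos do, and both bile doses can make 0.3% agar softer. The scanner cannot distinguish lower resistance from better swimming. Evidence for softening is thin, and its magnitude is unknown.

1. Get swimming speed from videos of cells grown and maintained in broth at each dose. Divide distance along each track by its duration, and count the motile fraction. Trust this most.
2. Cast sterile tubes at each dose with 3.0 to 4.5 g agar per litre, in 0.5 g steps. At run temperature, compare how far identical beads sink in equal times.
3. Rerun the scanner with the recipes nearest the control in firmness. Include adjacent agar levels with and without bile, as pores may differ. Faster fronts at comparable firmness would support a biological effect.
4. Inoculate bile-free tubes with freshly washed mid-log cells from each dose, and compare the earliest slopes. The gels will be equivalent, but a short-lived response may vanish before you detect it.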